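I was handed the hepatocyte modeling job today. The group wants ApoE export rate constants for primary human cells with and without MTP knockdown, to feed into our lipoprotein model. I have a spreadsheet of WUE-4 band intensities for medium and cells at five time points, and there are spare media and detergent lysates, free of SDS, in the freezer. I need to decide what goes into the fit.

I can't treat these intensities as amounts yet. WUE-4 responds weakly to sialylated ApoE, even after electrophoresis. Exported protein may carry more sialic acid than cellular protein, and knockdown might widen that gap, as MTP inhibitors can. My fit would call that slow export.

I'll split every spare sample, incubate with neuraminidase or buffer, and reblot the pairs together, checking for complete digestion and linear signals. Digested/mock ratios will tell me whether detection varied. Only digested values, scaled to whole wells, go into the model, and I'll label the rates as net export because reuptake still contributes.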